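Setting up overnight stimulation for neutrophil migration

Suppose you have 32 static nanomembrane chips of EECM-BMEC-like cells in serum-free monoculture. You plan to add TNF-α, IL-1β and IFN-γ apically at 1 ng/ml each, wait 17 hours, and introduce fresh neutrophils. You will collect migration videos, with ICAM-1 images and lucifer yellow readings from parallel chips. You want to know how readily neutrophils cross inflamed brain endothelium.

Settle the dose before committing the chips. These cells are noticeably lost at 50 to 100 pg/ml of each cytokine, although that loss has not been quantified. At 1 ng/ml, you risk counting neutrophils crossing bare membrane. Even 25 pg/ml roughly triples permeability and disrupts most barriers. At 10 pg/ml, neutrophils cross readily, though some layers already leak.

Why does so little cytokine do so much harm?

The reason is unknown. The injury itself is established for one stem cell line under your culture conditions, but other lines may differ, so check yours as follows.

1. Expose pilot chips to 0, 1, 10, 25, 50 and 100 pg/ml each, and to 1 ng/ml, for 17 hours in your own medium. Dose them all apically, since basal dosing gives less transmigration in monocultures.
2. Search each living layer for gaps by phase contrast before any assay. Report chips that are too damaged to use, or the treatment will look milder than it is.
3. Incubate with lucifer yellow for one hour, because a complete-looking layer can leak. Calculate endothelial permeability, Pe, from 1/Pe = 1/Ps − 1/Pm, where Ps is the whole-system permeability and Pm is that of coated chips without cells. Dual-scale membranes with 3-μm pores pass fluid too freely for that blank, so report Ps for those.
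4. Compare with unstimulated chips. Count Pe up to 0.6 × 10⁻³ cm/min as tight, provided those controls qualify.
5. Normalize ICAM-1 to controls from the same experiment. Expect only a modest rise at 10 pg/ml. It roughly doubles at 25, at the price of more leak.

Build the migration assay around 10 pg/ml each, which gives about three times the crossing seen at 1 pg/ml. Go lower if the pilot shows cell loss or unwanted leak, and higher only if the layer stays tight and the response you need is missing.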